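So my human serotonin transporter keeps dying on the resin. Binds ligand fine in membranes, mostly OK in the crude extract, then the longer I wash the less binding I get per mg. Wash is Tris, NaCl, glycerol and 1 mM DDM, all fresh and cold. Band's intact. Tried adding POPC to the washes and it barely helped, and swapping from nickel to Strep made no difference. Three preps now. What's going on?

Your washes are most likely stripping cholesterol. SERT depends on bound sterol to stay in a binding-competent state, and each volume of plain DDM carries more away. That explains why it survives in the lipid-rich extract, why POPC barely helps, and why the resin makes no difference.

Add cholesteryl hemisuccinate (CHS) throughout, using about 20 mM DDM with 2.5 mM CHS for extraction and 1 mM DDM with 0.2 mM CHS for washes, elution and SEC. CHS dissolves poorly alone, so sonicate it into concentrated, buffered DDM until clear. Keep washes to about 10 column volumes and finish the same day, since adding sterol afterward may not revive dead protein.

To confirm it, split one extract between two small columns and wash with or without CHS, comparing binding per mg after 5 and 30 column volumes. CHS should flatten the decline.

If the rescue is only partial, the empty transporter is probably also unstable in detergent. Keep NaCl at 100 to 150 mM and carry a ligand through the prep. Paroxetine at 1 µM stabilizes it well but comes off slowly and will interfere with your binding assay, so use serotonin if you need to wash it out. Should that still fall short, switch to LMNG with CHS or to GDN, or move early into nanodiscs containing cholesterol.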